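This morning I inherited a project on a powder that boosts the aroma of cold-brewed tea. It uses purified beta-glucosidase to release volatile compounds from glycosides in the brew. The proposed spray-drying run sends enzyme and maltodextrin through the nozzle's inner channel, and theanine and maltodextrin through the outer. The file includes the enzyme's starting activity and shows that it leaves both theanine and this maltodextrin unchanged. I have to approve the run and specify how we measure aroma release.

I will approve the run with the enzyme in the inner channel and judge it by ordinary activity and product assays.

I would hesitate if the outer feed contained the aroma glycosides. When an enzyme is co-dried with a small substrate that it converts quickly, the substrate can be used up in the droplet, probably by diffusing into the core while the enzyme there is still wet. In that case I would begin with substrate inside and enzyme outside, then compare both layouts. Here the glycosides come from the tea, and the enzyme acts on nothing in either feed. There is no early reaction for a swap to prevent.

That leaves a routine enzyme-drying job.

1. I will prepare both liquids with 3% maltodextrin and save some enzyme feed in the cold as my reference. The enzyme loading will follow from the activity needed per serving.
2. I will try 2.5 mL/min per channel and a 120 °C inlet, holding the outlet to 50 °C or below. These are only starting values, since I do not yet know how this enzyme tolerates drying.
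3. I will redissolve the powder and divide its activity by that of the saved feed, at equal enzyme amounts, to obtain the fraction retained.
4. I will treat portions of one brew with powder, with matching undried ingredients, and with an enzyme-free blank. After the same time at the same temperature, I will compare their headspace volatiles.
5. If the powder underperforms, I will add fresh enzyme. If that closes the gap, I need gentler drying or a higher loading. If even the undried ingredients release little, I will look at the tea's glycoside content, its pH, and the contact time.
6. I will pack the powder in sealed, moisture-proof sachets and recheck its activity after storage.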